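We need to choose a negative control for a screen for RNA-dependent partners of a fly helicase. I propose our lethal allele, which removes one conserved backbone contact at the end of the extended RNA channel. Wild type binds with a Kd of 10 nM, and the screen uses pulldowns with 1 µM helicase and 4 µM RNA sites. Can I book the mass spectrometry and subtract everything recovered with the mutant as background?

Hold the booking, because that subtraction could erase real partners. Despite the lethality, the remaining channel contacts may keep your mutant on RNA. Its bound fraction is [S − sqrt(S² − 4PR)] / (2P), where P and R are total helicase and sites, and S = P + R + Kd. Tenfold weaker binding still leaves about 97% bound before washing. Reports on such mutants are mixed, so first compare input-normalized recovery under your screening conditions. If the mutant persists, use RNA-free beads or a folded variant you have shown cannot bind.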